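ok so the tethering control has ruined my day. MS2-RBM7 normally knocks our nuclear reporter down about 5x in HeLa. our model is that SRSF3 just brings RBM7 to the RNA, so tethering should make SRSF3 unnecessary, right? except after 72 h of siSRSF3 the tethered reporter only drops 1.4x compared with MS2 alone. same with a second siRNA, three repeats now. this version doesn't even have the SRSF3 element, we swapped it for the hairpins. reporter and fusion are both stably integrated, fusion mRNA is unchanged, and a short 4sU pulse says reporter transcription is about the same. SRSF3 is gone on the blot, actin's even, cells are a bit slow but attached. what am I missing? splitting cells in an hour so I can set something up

You're right that tethering should bypass SRSF3, but RBM7 still needs ZCCHC8 and MTR4, its partners in NEXT, to reach the exosome. SRSF3 knockdown in HeLa can lower all three proteins. That's my bet here, so your model could still hold.

1. ZCCHC8 and MTR4 have dropped. The extent and mechanism are unsettled, so blot for both against diluted control lysate, plus RBM7, EXOSC3 and DIS3. Restore lost partners together with cDNA and reblot, since MTR4 alone may not bring back the others.

2. The fusion protein is down despite normal mRNA. It may fall like endogenous RBM7, and SRSF3 also affects export and translation. Blot for it, check that it's nuclear, and raise expression if needed, though that won't replace missing partners.

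3. The machinery is swamped by misprocessed RNA or inhibited by stress. A shorter knockdown should help.

4. SRSF3 really acts after recruitment. I'd believe this only if the proteins are normal and other substrates still decay.

Today, reverse transfect both the MS2 and MS2-RBM7 lines with control siRNA, both SRSF3 siRNAs and siMTR4 or siZCCHC8 if you have one. Plate enough for RNA and protein at 24, 48 and 72 hours. Blot every condition, since depleting NEXT subunits can lower their partners or SRSF3. If tethering still works when SRSF3 is first gone and NEXT is intact, that supports your model, especially if the original element-containing reporter is already stabilized, so plate that too.

Meanwhile, reprobe your blot for ZCCHC8, MTR4 and the fusion, and test two or three PROMPTs in leftover random-primed cDNA. If they're up, decay is broadly impaired. If no time point separates the effects, move to an SRSF3 degron, checking NEXT there too.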